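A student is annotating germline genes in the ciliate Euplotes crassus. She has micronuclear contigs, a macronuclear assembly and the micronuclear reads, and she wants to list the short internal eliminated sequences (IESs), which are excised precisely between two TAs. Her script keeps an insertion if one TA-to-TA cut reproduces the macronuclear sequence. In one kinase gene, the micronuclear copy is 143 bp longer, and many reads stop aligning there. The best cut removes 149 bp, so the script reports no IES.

**1. What could explain the six extra bases removed?**

There may be two IESs separated by four retained bases. An aligner cannot anchor on so short a spacer and shows one insertion. Each IES leaves one TA behind, so cutting between the outermost TAs wrongly removes the spacer plus one TA. The script then discards both elements.

**2. How should she test that explanation?**

She should find two TAs separated by four bases at the macronuclear junction, then locate the same motif inside the micronuclear segment and split there. Both parts must be TA-bounded and no shorter than her smallest confident IES. Counting one TA each, they must total 143 bp, and removing both must reproduce the macronuclear sequence exactly. Short motifs often match by chance, so she should flag alternative splits and require reads across the spacer and outer junctions.

**3. What must happen before her list is final?**

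Every rejected insertion needs this test, as does every pileup of read-alignment ends lacking a call. The procedure has not been benchmarked, so she should amplify and sequence some sites from fresh DNA.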